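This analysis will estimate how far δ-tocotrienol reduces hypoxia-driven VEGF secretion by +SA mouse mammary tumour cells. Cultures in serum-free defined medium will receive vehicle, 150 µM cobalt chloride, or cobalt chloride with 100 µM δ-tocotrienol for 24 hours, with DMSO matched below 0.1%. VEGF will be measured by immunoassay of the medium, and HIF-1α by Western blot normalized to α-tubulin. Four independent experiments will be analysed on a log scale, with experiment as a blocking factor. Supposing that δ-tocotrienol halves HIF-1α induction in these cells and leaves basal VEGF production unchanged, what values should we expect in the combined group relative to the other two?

The δ-tocotrienol concentration governs how this result can be read. Without serum proteins to bind it, δ-tocotrienol inhibits growth and triggers apoptosis in these tumour cells at roughly low micromolar to low tens of micromolar levels. At 100 µM for 24 hours, most cells will probably be dead or detached.

Cobalt alone should raise HIF-1α and VEGF. The combined group, however, is unlikely to sit between the other two, as halved induction would predict. Its VEGF will probably fall to or below the vehicle value because few cells remain to secrete it. HIF-1α may be barely detectable, and normalizing to α-tubulin cannot rescue a lysate from dying cells. Matched DMSO, blocking and log transformation do not separate killing from pathway inhibition.

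We will therefore not interpret a fall at this dose as suppression of hypoxic signalling. We will first test about 0.5–10 µM, with and without cobalt, and choose a concentration that preserves viability. The main experiment will then include δ-tocotrienol alone and report VEGF per viable cell.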